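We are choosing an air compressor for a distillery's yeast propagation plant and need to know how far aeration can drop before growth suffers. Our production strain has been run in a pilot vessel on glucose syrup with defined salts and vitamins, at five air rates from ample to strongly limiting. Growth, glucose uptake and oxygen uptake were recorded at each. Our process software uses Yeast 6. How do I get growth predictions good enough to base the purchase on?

The natural first move is to fix both measured uptakes, maximize growth, and tune ATP maintenance until the curve fits. With Yeast 6, that could lead you to an undersized compressor. A loop through an unsupported mitochondrial aspartate transporter exaggerates growth when oxygen is scarce relative to glucose, probably by supplying energy without respiration. No maintenance setting removes it.

Keep both uptake constraints, but also set that transporter, r_1117, to bounds of (0, 0) at all five air rates. Preserve the aspartate-glutamate exchanger. Chart predicted minus recorded growth against the glucose-to-oxygen uptake ratio before and after the edit. This checks the fix for your strain, and mainly the low-air predictions should fall.

If they remain too generous, lock growth at its optimum for the worst setting and minimize total absolute flux. Inspect very large exchanges and cycles carrying far more flux than sugar uptake. Switch off steps that their proteins' known functions do not support, one per trial, recomputing all five settings.

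Calibrate maintenance afterward, and check slope and residuals before ordering.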